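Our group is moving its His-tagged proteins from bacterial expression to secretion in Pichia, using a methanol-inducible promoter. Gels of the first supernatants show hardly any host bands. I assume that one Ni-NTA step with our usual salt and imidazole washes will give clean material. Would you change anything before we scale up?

Yes, check for a yellow pigment that can cling to secreted proteins through those washes, however good the gel looks. Purify two small portions. Before eluting one, add 20 column volumes of 1% lauryldimethylamine N-oxide (LDAO) in buffer, followed by 30 of buffer alone. The detergent's identity matters, as Triton X-100 does nothing. Keep the step if it eliminates absorbance between 350 and 500 nm while preserving yield and activity. Support comes only from nanobodies, so check each protein, and skip it where untreated material shows no pigment.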